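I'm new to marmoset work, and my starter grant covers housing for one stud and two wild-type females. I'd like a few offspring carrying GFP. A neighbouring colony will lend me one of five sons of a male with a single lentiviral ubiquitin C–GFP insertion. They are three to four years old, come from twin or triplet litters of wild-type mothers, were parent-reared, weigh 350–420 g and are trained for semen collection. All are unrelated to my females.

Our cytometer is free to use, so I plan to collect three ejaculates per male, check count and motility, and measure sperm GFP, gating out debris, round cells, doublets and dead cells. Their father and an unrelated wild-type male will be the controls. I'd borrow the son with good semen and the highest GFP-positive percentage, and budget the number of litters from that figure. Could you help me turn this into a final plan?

The main risk is that the percentage of green sperm will not tell you the percentage carrying GFP. Developing spermatids share RNA and protein through cytoplasmic bridges, and ubiquitin C can drive expression before meiosis too. A male with one insertion could therefore have nearly all his sperm fluoresce while only half carry the gene. Mature sperm also shed most of their cytoplasm, so a good carrier could look dim. Your gates and the father's sample cannot correct either effect, and you could end up budgeting half the litters you need.

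Each son had an even chance of inheriting the insertion, so what matters most is which ones did. Ordinary genotyping is unreliable here because marmoset littermates exchange blood-forming cells in the womb, allowing a noncarrier to test positive in blood or other samples containing leukocytes. I am much less sure how often that exchange reaches the germline, but testing sperm DNA covers either case. Their ages, weights, rearing and lack of kinship with your females raise no concerns, and there is only about a 3% chance that none of the five inherited the insertion.

Keep the three collections and the semen checks, but replace the fluorescence ranking with digital PCR or calibrated qPCR for GFP against a single-copy autosomal gene, using sperm purified away from round cells. The father should give about 0.5 copies per haploid genome and the wild-type male none. Borrow the son with the best semen among those near 0.5, treating small differences as noise. At that transmission rate, budget for about four litters, two per female. Eight surviving infants would give you four carriers on average, with roughly an 85% chance of at least three.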